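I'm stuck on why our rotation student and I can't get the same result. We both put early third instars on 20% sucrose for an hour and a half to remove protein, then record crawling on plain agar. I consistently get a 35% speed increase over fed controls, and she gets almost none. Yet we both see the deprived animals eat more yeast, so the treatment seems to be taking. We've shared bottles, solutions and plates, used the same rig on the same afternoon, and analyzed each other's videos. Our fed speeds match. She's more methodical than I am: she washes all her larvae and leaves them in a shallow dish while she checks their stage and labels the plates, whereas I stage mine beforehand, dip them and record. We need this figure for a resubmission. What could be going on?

My bet is that her larvae rehydrate in the holding dish, assuming it's wet, while yours reach the agar thirsty. Water can't replace protein, so the yeast appetite survives in both. There are three candidates, the first much the likeliest:

1. Your larvae are dehydrated by the hypertonic sucrose, and hers recover. Ninety minutes on 20% speeds up crawling, and about 15 minutes on water brings it back to roughly fed levels.
2. Your dip leaves sugar that alters crawling, which a thorough wash would fix.
3. The speed increase reflects deprivation but fades with handling or waiting, so you need a fixed, short delay.

Stage one batch beforehand and split both fed and deprived animals three ways: dip and record, wash thoroughly but quickly and record, or wash and hold on water for 15 minutes. Both of you should run all three, with about 15 larvae per group. If washing alone removes the effect, it's residue. If only holding does, it's dehydration or fading.

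To separate those, hold some washed, deprived larvae on 20% sucrose for the same 15 minutes. If they stay fast, that points to dehydration. Protein hunger could still contribute, so include 20% sucrose with yeast, and 5% with and without. A real protein effect should appear at both concentrations, survive rehydration and be prevented by yeast.

I'd hold the 35% figure until then, as both results are probably real. If water removes the increase, report it as a likely response to thirst, show the rescue, and put the wash and timing in the methods. Build the protein claim on yeast intake, which you both reproduce, checking that it stays normal on complete food with 20% sucrose. That shows protein appetite, but not what drives the speed.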